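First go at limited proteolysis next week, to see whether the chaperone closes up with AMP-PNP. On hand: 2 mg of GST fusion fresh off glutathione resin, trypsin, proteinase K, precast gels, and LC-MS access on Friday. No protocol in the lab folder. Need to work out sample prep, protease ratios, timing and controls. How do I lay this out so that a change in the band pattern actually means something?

Run matched apo and AMP-PNP time courses, with a control showing that nucleotide doesn't affect the protease itself.

1. Cleave off GST if possible, since it dimerizes and adds fragments. Otherwise, digest GST alone alongside. Exchange into 25 mM HEPES pH 7.5, 100 mM KCl and 5 mM MgCl2 without protease inhibitors, spin, and adjust to 0.5 mg/mL.
2. Scout for 20 minutes at 25 °C, using trypsin at 1:100, 1:300 and 1:1000 by weight and proteinase K threefold lower. Pick a ratio leaving about half the apo protein intact.
3. Preincubate for 30 minutes with buffer, 2 mM AMP-PNP or 2 mM ADP. Allow an hour or more for Hsp90, which closes slowly.
4. Remove 4 µg at 0, 2, 5, 10, 20 and 40 minutes. Stop with 5 mM fresh PMSF and immediately boil in preheated sample buffer, because proteinase K works in SDS.
5. Include no-protease and protease-only lanes, plus casein digested with and without AMP-PNP. Run the comparison three times and quantify the bands.

For Friday, submit acid-quenched aliquots for intact mass to locate cuts, plus excised bands for identification.

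A fragment specific to AMP-PNP, with casein digestion unchanged, supports closure, especially if the protected site lies outside the nucleotide pocket. Equal protection with ADP could simply reflect binding.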